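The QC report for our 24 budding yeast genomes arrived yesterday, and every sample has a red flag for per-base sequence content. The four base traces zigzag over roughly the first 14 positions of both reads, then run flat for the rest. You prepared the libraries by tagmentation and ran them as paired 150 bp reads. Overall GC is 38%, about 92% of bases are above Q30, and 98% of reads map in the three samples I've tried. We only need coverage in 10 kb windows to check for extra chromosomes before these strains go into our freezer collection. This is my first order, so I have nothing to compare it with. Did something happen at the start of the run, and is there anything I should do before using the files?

Nothing went wrong with the run, and the files are fine to use. The zigzag is the normal signature of tagmentation. The Tn5 transposase prefers certain sequences when it inserts, and because every read begins at an insertion site, that preference shows over the first 14 or so bases of both reads. The QC software expects even composition, so it routinely flags these libraries. Your 38% GC is right for budding yeast, and the quality and mapping figures are good.

Those first bases are real genomic sequence, so there is no need to clip them. If the report shows adapter at the far ends of the reads, remove it with fastp. Then map all 24 samples, mark duplicates and run mosdepth with 10 kb windows and a minimum mapping quality of about 20.

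Divide each window by that sample's median nuclear coverage and plot along the chromosomes, leaving out mitochondrial DNA, the rDNA on chromosome XII and the subtelomeres. An extra chromosome will sit near 2 times baseline in a haploid or 1.5 in a diploid. A smaller shift across a whole chromosome can mean a mixed culture, so restreak that strain and retest single colonies. If the smallest chromosomes look slightly off in every sample, divide each window by its median across the 24 strains to remove the shared bias.

Freeze stocks from the cultures you sequenced, or as close to them as possible, since extra chromosomes can come and go with passaging.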